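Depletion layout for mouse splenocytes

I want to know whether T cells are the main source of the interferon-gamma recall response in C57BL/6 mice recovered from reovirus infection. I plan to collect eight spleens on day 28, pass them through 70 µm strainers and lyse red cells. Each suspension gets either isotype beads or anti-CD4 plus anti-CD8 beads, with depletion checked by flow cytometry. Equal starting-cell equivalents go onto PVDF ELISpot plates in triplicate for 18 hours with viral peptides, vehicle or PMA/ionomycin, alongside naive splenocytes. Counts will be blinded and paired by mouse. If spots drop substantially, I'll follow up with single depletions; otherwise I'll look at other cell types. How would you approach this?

The first thing to consider is whether the beads could reduce spots by removing something besides T cells. Some splenic dendritic cells carry CD8 alpha or CD4, so you will lose some antigen-presenting cells. That would matter more with whole virus or protein needing processing. Peptides can load directly onto MHC, and abundant B cells and other presenting cells remain, so failed presentation is an unlikely explanation for a large drop.

Depletion can also distort the denominator. Replating a fixed number of surviving cells would enrich the non-T cells and exaggerate their contribution, but your starting-cell equivalents avoid that. Isotype beads account for handling losses, and flow cytometry should reveal incomplete removal. The PMA/ionomycin response will probably fall too, since T cells supply much of it, so a smaller positive control in depleted wells need not mean damaged cells.

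The subtler risk is that NK cells make interferon-gamma in response to cytokines from activated T cells, in which case their spots would also vanish on depletion. Strictly, you are measuring T-cell dependence. However, an 18-hour peptide stimulation strongly favours direct secretion by memory T cells, and acute innate activation should have subsided by day 28, so bystanders are unlikely to dominate. Vehicle wells and naive splenocytes will expose spontaneous secretion or nonspecific stimulation by the peptide preparation. The conclusion will naturally apply to recall against the peptides you test.

I would go ahead as planned, with single depletions to follow if spots fall substantially. I am fairly confident that the remaining risks are too small to mislead you about whether T cells are the main source of this response.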